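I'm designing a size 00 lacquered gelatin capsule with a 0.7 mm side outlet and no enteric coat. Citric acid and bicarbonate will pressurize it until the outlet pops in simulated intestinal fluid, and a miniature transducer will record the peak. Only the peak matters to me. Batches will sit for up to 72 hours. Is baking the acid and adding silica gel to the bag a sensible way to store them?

Skip the silica gel, which embrittles gelatin, and expect the baking to cost you pressure. In non-enteric size 000 capsules with 0.5 mm outlets, dried acid gives a slower rise and a burst under half as strong. Your outlet also sits wet and under load, so plan for a similar problem.

Keep the acid as the monohydrate. Assemble and seal in foil at 15–19% relative humidity, and store at room temperature. By 72 hours, expect a later pop with much the same peak.

To check your geometry, build capsules with each acid on the same day and compare times and peaks. If dried acid gives enough pressure, drying both acid and air is fine. Otherwise, soak empty, vented shells at 37 °C in simulated intestinal fluid with pancreatin, one set for each burst time, then inflate them quickly to failure at equal rates. A clearly weaker long-soak set means that wetting, the likelier cause, plays a part, so try shielding. Two strong sets suggest sustained load, so try reinforcing.

With no timing requirement, make undried acid and dry air your default.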